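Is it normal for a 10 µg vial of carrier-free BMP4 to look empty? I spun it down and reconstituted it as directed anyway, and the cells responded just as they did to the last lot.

Yes, that's completely normal. Without carrier, 10 µg of protein dries to a thin film or speck that is often invisible. The pellet you see in other vials is mostly BSA, salts or sugar. Spinning it down first was right, and a response matching the last lot is good evidence that the protein is there and active.

Carry on using it. Freeze single-use aliquots in low-binding tubes at -80 °C, and make working dilutions with 0.1% BSA if your experiment allows, since dilute BMP4 sticks to plastic.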